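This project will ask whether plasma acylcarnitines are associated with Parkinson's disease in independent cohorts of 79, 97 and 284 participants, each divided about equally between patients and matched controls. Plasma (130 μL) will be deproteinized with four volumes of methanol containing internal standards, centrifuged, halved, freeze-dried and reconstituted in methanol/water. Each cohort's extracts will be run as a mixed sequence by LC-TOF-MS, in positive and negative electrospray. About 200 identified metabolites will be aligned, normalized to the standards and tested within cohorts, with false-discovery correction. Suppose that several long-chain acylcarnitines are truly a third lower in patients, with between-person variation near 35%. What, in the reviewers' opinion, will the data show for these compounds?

A reduction of one third against between-person variation of 35% is a difference of roughly one standard deviation. With equal groups, the expected test statistics are about 4.4, 4.9 and 8.4 in the three cohorts. Even a Bonferroni correction for 200 metabolites would require only about 3.8, and false-discovery correction is more lenient when several compounds change together. Long-chain acylcarnitines also extract into methanol and ionize well in positive mode.

Could uneven preparation or instrument drift obscure or imitate this difference? To imitate it, the error would have to track diagnosis, but patients and controls share one protocol and are mixed through each sequence. To obscure it, technical scatter would have to approach the biological variation. After normalization to internal standards, roughly 10 to 15% is a reasonable expectation. Because variances add, that would raise the total from 35% to only about 36 to 38%, reducing the test statistics by less than a tenth.

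We therefore expect these acylcarnitines to appear in the positive-mode data at about two thirds of control levels in all three cohorts. Estimated ratios should lie roughly between 0.57 and 0.78 in the smaller cohorts and between 0.61 and 0.73 in the largest. Most or all should pass correction in each smaller cohort, with an occasional near miss, and essentially all should pass in the largest, giving a replicated association with Parkinson's disease.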